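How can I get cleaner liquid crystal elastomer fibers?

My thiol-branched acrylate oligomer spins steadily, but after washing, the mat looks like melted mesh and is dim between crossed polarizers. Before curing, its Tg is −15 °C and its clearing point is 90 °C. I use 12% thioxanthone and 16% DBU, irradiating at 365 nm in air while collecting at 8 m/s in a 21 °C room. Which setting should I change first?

Aim an infrared lamp at the drum and get its surface to about 50 °C, keeping the chamber near 26 °C. The melted look invites cooling, but your oligomer keeps flowing until it crosslinks, so suspect a slow cure first. Moderate heat seems to shorten that vulnerable period enough to offset the lower viscosity, which can rescue both shape and birefringence. How much you will gain is unknown. Run one batch with the heater and one without, rinse each in dichloromethane, and compare them by SEM as well as under your polarizers.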